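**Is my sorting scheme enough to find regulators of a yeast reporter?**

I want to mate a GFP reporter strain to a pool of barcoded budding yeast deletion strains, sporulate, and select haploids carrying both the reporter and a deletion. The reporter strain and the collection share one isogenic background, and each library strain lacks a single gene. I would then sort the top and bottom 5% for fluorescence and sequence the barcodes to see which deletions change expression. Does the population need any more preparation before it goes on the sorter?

Most people would cross once, sort the tails and count barcodes, and that is the right design here.

More preparation matters when the parents differ at many linked sites, as a wild isolate and a lab strain do. Sorting then acts on the combined effect of each inherited block. In reporter mapping with such yeast crosses, three meioses reveal considerably more loci than one, and additional sorts don't compensate. Results differ between labs, so people with those crosses should check the gain against a one-meiosis population.

Your parents share a background, and each selected haploid carries one deletion. There are no neighboring variants to cancel its effect, and there is no broad peak to divide, because the barcode already identifies the gene. Further meioses would have nothing useful to separate.

Sporulate once and select your haploids. Gate on cell size, collect the two tails of size-corrected GFP, and rank the deletions by their barcode abundance in the bright pool relative to the dim pool.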